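Living tissues continually remove cells and substances, and can thereby remove the evidence of an event.

When an essential gene is switched off in mouse sperm precursors, its protein can disappear within days. The affected cells soon die, however. A later sample consists largely of cells that kept the gene, making deletion seem inefficient.

In manganese tracing of brain pathways, a distant region may light up on MRI within hours, then fade overnight, probably because clearance continues as the source empties. One case loses cells and the other a tracer, but late observation understates both effects.

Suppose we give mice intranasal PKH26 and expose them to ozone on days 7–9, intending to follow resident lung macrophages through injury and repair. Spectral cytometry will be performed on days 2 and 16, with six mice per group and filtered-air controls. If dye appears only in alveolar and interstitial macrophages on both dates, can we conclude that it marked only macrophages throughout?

Injury and much of its repair pass unobserved, so cells that acquired dye could, like the deficient precursors or the manganese, be gone by sampling. Dendritic cells are the leading candidates, because they can become transiently labeled during house dust mite challenge, possibly through engulfment. Whether ozone does this is uncertain. If so, the design would exaggerate specificity and encourage overcounting of residents during injury.

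The conclusion must wait for a check during exposure. Harvest around the greatest macrophage turnover, provisionally on days 8 and 10, with three or four labeled mice per ozone and air group and an undyed ozone control. Interstitial labeling can accompany intranasal delivery, so quantify it at baseline. Separate dendritic cells using CD64 and MerTK, and report their labeled counts and fractions, since negative monocytes and granulocytes cannot exclude uptake. Claim specificity during injury only if all these non-macrophage populations stay near control levels.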